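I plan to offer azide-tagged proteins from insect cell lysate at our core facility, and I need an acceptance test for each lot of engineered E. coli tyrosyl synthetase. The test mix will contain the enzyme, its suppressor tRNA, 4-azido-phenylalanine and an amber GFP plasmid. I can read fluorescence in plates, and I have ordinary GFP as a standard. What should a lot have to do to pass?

Most people would leave out the analogue and pass any lot for which the signal collapses. That shows a need for the analogue, but says too little about the enzyme. A cell lysate can support readthrough with this tRNA and analogue when no synthetase is added, and wherever it does, a useless lot could pass. It isn't established whether insect lysate does so, so build the answer into your test.

On each plate, run complete wells (C), wells with only the synthetase left out (H), wells without analogue and your ordinary GFP standard (R). Subtract a template-free blank, then score the lot as (C − H)/R across independently prepared reactions.

If H is indistinguishable from the blank, the familiar analogue test is adequate under those conditions. Include H again whenever the lysate, amber site, analogue or its concentration changes. If H is as bright as C, put the lot on hold and test a concentration series beginning with no enzyme. Release a lot when it consistently raises fluorescence above the wells that lack it.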